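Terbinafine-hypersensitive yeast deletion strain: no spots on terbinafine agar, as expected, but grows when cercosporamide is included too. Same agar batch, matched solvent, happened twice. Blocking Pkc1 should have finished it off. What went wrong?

Probably just the choice of inhibitor. Cercosporamide can protect hypersensitive mutants from terbinafine, possibly because the compounds interact and inactivate the terbinafine, though that mechanism is unproven. The rescue therefore tells you nothing about Pkc1, so use staurosporine with this drug. Titrate it alone on your strain in twofold steps from about 5 to 1,000 ng/mL and take the highest dose that leaves about 90% of growth.

Look at the spots too. Even growth down the dilution series suggests that the whole population is seeing less active terbinafine, and a hypersensitive strain near its cutoff needs only a small shift to reappear. Increased efflux, reduced uptake or slower growth easing sterol demand could look the same.

Plate preparation is less likely, but worth checking if both runs came from one pour. Terbinafine can precipitate when concentrated stocks meet or enter agar. Add it to one flask at about 50 to 55°C, mix well, then split that and add inhibitor or solvent. Check the set plates for crystals.

If you see only a few distinct colonies in the densest spots, suspect suppressors or contamination. Restreak some onto terbinafine alone. Growth there means a heritable change or the wrong organism, so return to the freezer stock and confirm the deletion by PCR. Cells that were only temporarily protected should still be sensitive.

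The most useful next experiment is a liquid checkerboard with fresh stocks. Run twofold terbinafine steps from one eighth to eight times the mutant's MIC against zero, a quarter, half, one and two times your dose of each inhibitor separately. Include the parent and terbinafine-free wells, and read at 24 and 48 hours. An MIC that rises with cercosporamide but falls with staurosporine supports interference by cercosporamide, while rescue that disappears both here and on the remade plates points to the original pour.

Staurosporine hits many kinases, so confirm genetically with a conditional pkc1 allele or an SLT2 deletion in your mutant. I'd expect greater sensitivity, unless your deletion already disables that pathway.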